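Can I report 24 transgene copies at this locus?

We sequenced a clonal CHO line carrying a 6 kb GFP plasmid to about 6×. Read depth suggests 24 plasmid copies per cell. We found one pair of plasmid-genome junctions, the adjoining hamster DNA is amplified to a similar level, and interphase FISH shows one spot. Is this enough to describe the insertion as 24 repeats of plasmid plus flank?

Best answer: Not yet. You have evidence for an alternating array, but a plasmid-only, head-to-tail array could coexist with it. However long, that array would have only two host junctions, easily missed at 6×. FISH can merge neighbors or miss faint spots, and roughly matching depths leave room for extra copies.

Divide the copies first. Digest genomic DNA with an enzyme that cuts the plasmid once, and probe a Southern blot for plasmid. Head-to-tail repeats give a 6 kb band, while alternating repeats give junction bands predictable from your breakpoints. If junction bands carry a fraction f of the signal, about 24 × f copies alternate with hamster DNA. Include a noncutting enzyme to check for free circles, which also yield 6 kb when cut.

Then do fiber-FISH on the same passage, with plasmid and flank in different colors and a DNA counterstain. Classify about a hundred plasmid-positive fibers, including those lacking flank signal. Since fibers break, compare the highest alternating counts with 24 × f. Until then, report 24 copies per cell, with additional arrays not excluded.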